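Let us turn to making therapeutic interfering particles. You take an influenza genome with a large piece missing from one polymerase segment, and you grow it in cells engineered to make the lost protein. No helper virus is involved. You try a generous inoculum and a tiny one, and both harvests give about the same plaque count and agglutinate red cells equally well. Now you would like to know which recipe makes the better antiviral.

Ask yourselves what a particle needs to make a plaque on those cells. It should not need the shortened segment, because the cell has taken over that job. Yet that segment is your drug.

Now picture a particle that lacks it. In a crowded infection, another particle entering the same cell puts it back. In a sparse infection, the particle founds a family without it. You can get a full titer with less than a tenth of the suppression. This explanation is inferred from bulk RNA in one system, so test your own.

Seed in tenfold steps from 0.1 to 0.0001 plaque-forming units per cell, and harvest each at its peak. Divide junction-specific RT-qPCR copies by the mean of two essential segments, look for a drop, and check for new deletions by RT-PCR. Then do the deciding experiment, in replicate. Treat ordinary cells, challenge at a multiplicity of 0.01, and count the released virus by plaques on ordinary cells. Choose the strongest suppression, with RNA and titer as supporting evidence.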